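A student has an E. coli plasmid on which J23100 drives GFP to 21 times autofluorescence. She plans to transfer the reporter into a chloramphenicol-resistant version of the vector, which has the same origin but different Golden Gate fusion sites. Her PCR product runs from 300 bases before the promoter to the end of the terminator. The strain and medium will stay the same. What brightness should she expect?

A hasty calculation would wrongly charge this move a tenfold loss. Brightness is background plus expression, so a reading of B times background contains B - 1 units of expression. An f-fold fall leaves 1 + (B - 1)/f. That factor can reach ten or more when a new scar lies just upstream of the -35 box, where RNA polymerase also binds. Here, 300 original bases travel with the promoter, so the contacted DNA is unchanged. With f near 1, she should expect about 21, clone as planned and take her usual confirming measurement.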